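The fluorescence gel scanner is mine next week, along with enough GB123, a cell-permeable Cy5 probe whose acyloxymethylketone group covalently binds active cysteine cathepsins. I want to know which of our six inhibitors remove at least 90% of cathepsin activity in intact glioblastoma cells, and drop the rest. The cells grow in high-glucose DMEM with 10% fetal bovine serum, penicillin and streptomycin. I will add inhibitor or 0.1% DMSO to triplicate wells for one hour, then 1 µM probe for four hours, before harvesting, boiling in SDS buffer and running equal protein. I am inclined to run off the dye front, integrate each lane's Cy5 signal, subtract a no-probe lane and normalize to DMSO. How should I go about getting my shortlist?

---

Your readout needs nearly all the Cy5 in a lane to belong to cathepsins, and a 90% cutoff leaves little room for anything else. Free probe is easily handled, since it is small and should leave with the dye front. Autofluorescence is low in the far red, and your no-probe lane removes it.

Probe attached to other proteins is harder. Acyloxymethylketones are selective on purified enzymes, but they are still electrophiles, and yours will spend four hours in serum. Ten percent serum supplies roughly 30 to 40 µM albumin, much of it carrying a free cysteine, against 1 µM probe. Even slow labeling, followed by uptake or carryover, could give a band near 66 kDa, alongside any cellular off-targets. These adducts would survive boiling, ignore your inhibitors and be absent from the no-probe lane. If they made up just 15% of the DMSO signal, a perfect inhibitor would score 85% and be dropped. Mature cathepsins run at roughly 20 to 35 kDa, so the gel can separate them from much of this background.

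Timing matters too. The probe binds permanently, so whenever a reversible inhibitor lets go, the probe can claim that enzyme. If control labeling saturates early, the treated cells have hours to catch up, and strong inhibition looks weak. Enzyme made during those hours adds to this if the inhibitor has run out.

I would not shortlist from whole lanes, because I think the risk of discarding good compounds is substantial, although I cannot predict the background's size. Quantify only the cathepsin bands, identifying them and their baseline with wells pretreated with a saturating broad inhibitor such as E-64d. Also run a brief DMSO time course first, and choose a probe incubation during which those bands are still rising steadily, keeping the inhibitors present throughout the real experiment. Then keep the compounds that remove at least 90% of that blockable signal across your triplicates.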